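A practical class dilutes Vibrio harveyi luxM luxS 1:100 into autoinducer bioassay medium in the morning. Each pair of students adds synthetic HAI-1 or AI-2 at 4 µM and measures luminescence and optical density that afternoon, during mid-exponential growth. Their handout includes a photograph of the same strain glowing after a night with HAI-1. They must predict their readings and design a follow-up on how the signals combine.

The photograph shows an overnight culture, whereas the class reads young cells, and this strain still has its CAI-1 synthase.

**Question 1. How much light should HAI-1 give that afternoon?**

Expect about a thousandth of the AI-2 value. First list the intact synthases and ask which products will be present at reading. CqsA remains, but CAI-1 accumulates mainly around stationary phase. If unsure, test fluids sampled during growth with signal-specific reporters. Then find a case with the same blend: a luxS cqsA mutant makes only HAI-1 and is dark. Guessing a sizeable partial response fails because vacant receptors keep phosphorylating the common relay, and even occupied ones are only partly inhibited, leaving LuxR low. Exoprotease and kinase measurements cannot supply the light ratio either.

**Question 2. How can the students show that HAI-1 still contributes?**

They should cross both signals at 0, 0.1, 0.25, 1, 5 and 25 µM and calculate R = (light − blank)/optical density. A mixture is more than additive when R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle). AI-2 should plateau above roughly 5 µM. At 0.1–0.25 µM AI-2, expect 0.1 µM HAI-1 to about double the light, with little gain from more. They should look for this boost before blaming the stock, and use D-HAI-1, since the L-isomer is essentially inactive.

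**Question 3. Why might the photographed culture glow, and how could they check?**

It may have responded to added HAI-1 plus its own CAI-1. That explanation lacks a direct test, and findings vary among laboratories, so the students should read their cultures both early and at 14–16 hours. They should also give HAI-1 to a triple synthase mutant with and without a CAI-1 source. The thousandfold gap should not be assumed for overnight readings, spent-medium additions or receptor mutants.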